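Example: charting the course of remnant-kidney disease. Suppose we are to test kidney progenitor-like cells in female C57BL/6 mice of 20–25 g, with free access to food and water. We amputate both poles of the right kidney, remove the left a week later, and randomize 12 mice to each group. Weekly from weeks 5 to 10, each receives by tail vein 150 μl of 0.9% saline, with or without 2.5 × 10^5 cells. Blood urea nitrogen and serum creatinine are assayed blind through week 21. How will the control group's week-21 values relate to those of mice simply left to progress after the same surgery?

I'll begin with what these assays respond to. Urea and creatinine reflect production relative to renal clearance, with urea also sensitive to hydration and protein intake, and creatinine to muscle mass. With no cells given, the controls differ from uninjected mice only by six small saline injections and the associated handling.

Could the saline itself improve the values? Fluid can lower urea in a dehydrated animal, and 150 μl is roughly a tenth of a mouse's blood volume, so a brief dilution is plausible. But these mice drink freely, roughly 3 to 5 ml daily, making each injection about half a percent of weekly water intake. It contains about 1.35 mg of salt, against roughly 15 to 30 mg eaten daily. Even a remnant kidney should clear that within a day or so. To matter at week 21, eleven weeks after the last dose, it would have to preserve or destroy nephrons, and I see no credible route at that dose. Brief weekly restraint is similarly unlikely to leave a lasting mark.

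Could the assay conceal a difference? Noncreatinine chromogens inflate Jaffe readings in mouse serum, so I would prefer an enzymatic or chromatographic method. That background would be shared by both sets of mice, however, and gives me no reason to suspect a hidden saline effect.

I expect the controls' week-21 urea nitrogen and creatinine to be essentially the same as those of mice left alone after the same surgery, with both elevated above intact mice. The saline group fairly represents the untreated course.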